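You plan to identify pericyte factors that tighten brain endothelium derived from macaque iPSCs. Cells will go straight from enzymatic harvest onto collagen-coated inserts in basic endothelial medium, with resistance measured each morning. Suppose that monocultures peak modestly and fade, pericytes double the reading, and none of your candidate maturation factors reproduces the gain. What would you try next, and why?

A good answer examines the baseline before extending the screen. The control undergoes a harsh preparative step just before measurement, and cells can react to such steps by suspending their usual work. Thus heavy doses of drugs meant to preserve ribosome contacts can reduce them instead, probably by provoking a shutdown of translation initiation.

Here the suspect step is harvesting and replating. If it weakens the monolayer, pericytes may simply be aiding recovery, and the search could be chasing a maturation signal that does not exist.

In human iPSC-derived brain endothelium, replating without the ROCK inhibitor Y-27632 can halve resistance, even in cells never frozen, and pericytes bring it back. Macaque cells may behave likewise. I would split one harvest, give half 10 µM for the first 24 hours, wash it out, and culture both halves with and without pericytes. If treated monocultures matched the co-cultures and gained nothing from pericytes, I would conclude rescue and use the inhibitor at every replating.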